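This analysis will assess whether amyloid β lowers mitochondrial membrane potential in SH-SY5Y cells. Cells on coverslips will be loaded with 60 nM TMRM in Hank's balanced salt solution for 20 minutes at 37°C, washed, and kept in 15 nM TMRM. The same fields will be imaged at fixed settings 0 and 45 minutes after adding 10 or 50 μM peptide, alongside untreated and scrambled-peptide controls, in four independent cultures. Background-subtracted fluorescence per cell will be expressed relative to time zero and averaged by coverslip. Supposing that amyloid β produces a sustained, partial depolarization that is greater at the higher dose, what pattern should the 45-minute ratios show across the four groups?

The TMRM concentration determines which way the signal moves. If enough dye accumulates in the matrix to quench itself, depolarization can briefly make a cell brighter as dye escapes into the cytosol. The 60 nM load approaches the range where this can begin, but imaging takes place after washing, in 15 nM, which is normally well within the non-quenching range. Any brightening would also be transient, because released dye leaves the cell over minutes. A sustained depolarization will therefore appear as reduced fluorescence at 45 minutes.

Untreated and scrambled-peptide coverslips should have the highest ratios and be similar to each other. They may fall somewhat below 1 as the dye settles to the lower bath concentration, but all groups share that handling, so treatment effects will be read against the controls. The 10 μM group should be lower than both controls, and the 50 μM group lower still. Both should retain some mitochondrial signal, since the depolarization is partial.

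Coverslip means will be compared within each culture, with the four cultures serving as independent replicates. Because TMRM accumulation depends roughly exponentially on voltage, the percentage loss of fluorescence will be reported as a relative measure and will not be equated with a percentage loss of potential.

The expected order is untreated ≈ scrambled > 10 μM > 50 μM, which would indicate a dose-dependent, sequence-specific reduction in mitochondrial membrane potential.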